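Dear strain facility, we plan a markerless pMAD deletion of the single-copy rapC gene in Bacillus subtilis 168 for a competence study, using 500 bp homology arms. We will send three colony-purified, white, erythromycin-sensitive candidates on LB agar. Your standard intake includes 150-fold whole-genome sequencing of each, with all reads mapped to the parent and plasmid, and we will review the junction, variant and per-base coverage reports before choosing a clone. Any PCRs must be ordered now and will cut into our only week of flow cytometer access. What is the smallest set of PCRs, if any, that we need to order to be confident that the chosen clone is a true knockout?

White, erythromycin-sensitive colonies establish only that the plasmid markers have probably gone. The second crossover can restore the wild-type allele just as readily as it leaves the deletion, so any of the three could be a revertant. Ordinarily that justifies a flanking PCR, but at 150-fold depth a revertant shows full coverage across rapC, whereas a deletion shows a gap and many reads crossing the new junction.

A more serious concern is a correct junction coexisting with an intact copy, through duplication, retained plasmid or a mixed colony. An internal PCR would test for that. However, because all reads are mapped to the parent, rapC sequence anywhere in the genome would appear in the per-base coverage of the deleted interval. Mapping to the plasmid likewise exposes retained backbone, even with inactive markers. Colony purification and this depth leave little room for a meaningful wild-type subpopulation.

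Short reads may not span an entire 500 bp arm, but they need not. A duplicated arm would raise local coverage, and an aberrant integration would create unexpected junctions. Errors introduced while cloning the arms, including any in the neighboring phrC gene, would appear in the variant report, as would secondary mutations in competence genes. A band on a gel would miss those point changes.

All three candidates could turn out to be revertants, but PCR on the same three would not produce a knockout, and the reports will be read before any clone is chosen.

Order no PCRs. Choose a clone whose reports show the intended junction, no credible coverage across the deleted interval, no plasmid backbone and no concerning variants. That evidence establishes a true knockout with high confidence.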